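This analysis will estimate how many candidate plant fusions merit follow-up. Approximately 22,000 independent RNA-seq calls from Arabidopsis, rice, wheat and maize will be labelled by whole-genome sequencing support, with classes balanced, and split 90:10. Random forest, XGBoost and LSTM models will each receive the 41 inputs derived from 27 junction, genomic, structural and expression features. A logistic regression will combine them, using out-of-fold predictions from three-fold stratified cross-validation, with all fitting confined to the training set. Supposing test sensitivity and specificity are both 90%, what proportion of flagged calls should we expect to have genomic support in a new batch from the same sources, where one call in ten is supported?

Your classifier responds to features associated with genomic support, and unsupported calls can share them. Read-through transcription, trans-splicing and mismapping between wheat homoeologues can all produce convincing junctions. Those cases are already counted in your specificity, though, provided the new batch has a similar mix of negatives. With the same sources and random sampling within classes, that is reasonable. Even a batch with no supported fusions would have about 10% of its calls flagged.

Weak inputs among the 41 could encourage overfitting, but you have about 19,800 training calls, out-of-fold stacking and an untouched test set. Any cost is therefore already reflected in the measured 90%. With roughly 1,100 test calls per class, each rate is uncertain by about two percentage points, too little to change the picture.

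What matters much more is the move from balanced classes to 10% prevalence. At the same decision threshold, sensitivity and specificity should carry over, but precision will fall. Among 1,000 new calls, 100 are supported and you flag 90 of them. The other 900 are unsupported, and you flag 90 of those too.

You should therefore expect about 50% of flagged calls to have genomic support, or roughly 45–55% allowing for test-set uncertainty. You would flag about 18% of the batch, gaining a fivefold enrichment while keeping 90% of the supported fusions, so budget about two follow-ups per supported call.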